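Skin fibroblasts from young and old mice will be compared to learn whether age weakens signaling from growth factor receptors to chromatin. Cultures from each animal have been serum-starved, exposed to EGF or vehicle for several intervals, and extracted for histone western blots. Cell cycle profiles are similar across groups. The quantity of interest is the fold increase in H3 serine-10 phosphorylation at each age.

We will probe primarily for H3K9me2S10ph and run conventional H3S10ph beside it. In human fibroblasts, EGF's detectable effect falls on K9-dimethylated tails, which many conventional antibodies overlook, so both ages could falsely appear unresponsive. The dual-mark antibody must first bind its target peptide on a dot blot without binding unmodified or singly modified versions. Each signal will be normalized to total H3 and expressed relative to that animal's normalized vehicle mean. Because reports conflict and mice may differ, we will verify which mark responds and compare ages separately for each.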